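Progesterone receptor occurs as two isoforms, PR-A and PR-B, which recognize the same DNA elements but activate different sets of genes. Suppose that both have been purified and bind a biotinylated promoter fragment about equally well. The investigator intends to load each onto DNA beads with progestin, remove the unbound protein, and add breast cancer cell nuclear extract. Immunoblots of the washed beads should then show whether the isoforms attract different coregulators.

The amount of each isoform must be chosen by measuring recruitment. Equal or saturating loads seem fair, but coactivator recovery can peak and then fall as factor increases, even below the DNA's capacity and with unbound factor removed. Isoforms that bind DNA alike may peak several-fold apart, so an overloaded strong recruiter can appear weak.

First fix the DNA, extract, volume, incubation and washes. Carry each isoform through the entire procedure in twofold steps from 0.06 to 4 µg, alongside beads without receptor. Blot for an established coactivator of both, a second known coactivator, retained receptor through a shared epitope, and a receptor-independent loading control. Select each isoform's lowest input giving nearly maximal recovery of the first coactivator above background, and confirm that the second recovers well. Extend the range if either end is best.

Compare three independent pulldowns at these inputs on one gel. Report absolute recovery and (coregulator signal − no-receptor signal) / retained receptor, which does not measure affinity. Verify differences at neighboring inputs and in cells. Evidence for the decline is limited, so each new system needs its own titration.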